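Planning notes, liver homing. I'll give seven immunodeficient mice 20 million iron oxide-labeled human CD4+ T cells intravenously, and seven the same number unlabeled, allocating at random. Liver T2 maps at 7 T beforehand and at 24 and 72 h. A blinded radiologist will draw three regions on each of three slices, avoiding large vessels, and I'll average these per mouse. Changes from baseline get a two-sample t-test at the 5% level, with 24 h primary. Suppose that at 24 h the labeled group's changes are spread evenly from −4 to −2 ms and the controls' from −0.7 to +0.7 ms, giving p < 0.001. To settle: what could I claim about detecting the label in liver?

With seven mice per group, normality cannot be checked well, so the first question is whether the verdict depends on it. A t-test can mislead with strong skew or outliers, but these changes are evenly spread and the groups do not overlap. An exact rank test on complete separation gives a two-sided p of 2/3432, about 0.0006. The spreads differ somewhat, but equal group sizes make that unimportant against a 3 ms difference with a standard error of roughly 0.3 ms. Averaging the regions correctly makes the mouse the unit of analysis.

The second question is whether something other than iron shortened T2. Injection, anesthesia, scanner drift and the cells themselves are shared with the randomized controls, whose changes center on zero. Shortening is also the direction expected from iron oxide.

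The supported claim is that the label was detectable in liver at 24 h, shortening T2 by about 3 ms relative to unlabeled cells, with a rough 95% interval of 2.3 to 3.7 ms. The further claim that the iron remains inside living T cells would need histology or flow cytometry, but detection of the label stands.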